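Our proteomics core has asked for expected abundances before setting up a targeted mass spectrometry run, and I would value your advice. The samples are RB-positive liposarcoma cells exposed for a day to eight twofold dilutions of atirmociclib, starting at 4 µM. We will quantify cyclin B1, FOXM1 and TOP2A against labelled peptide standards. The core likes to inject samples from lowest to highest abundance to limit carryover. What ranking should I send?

Provisionally rank the middle doses lowest, vehicle highest, and 4 µM in between. Simply reversing the dose order ignores atirmociclib's wider CDK profile. Its few-hundred-fold margin over CDK2 and CDK1 may run out at micromolar concentrations, shifting arrest from G1, where your proteins are depleted, toward G2/M, where they are plentiful.

Not every protein need rebound, and the explanation is only correlative. Before injection, measure DNA content in sister cultures and test growth in RB-deficient cells. Flag doses showing G2/M accumulation or RB-independent inhibition, and let each fitted curve turn upward.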